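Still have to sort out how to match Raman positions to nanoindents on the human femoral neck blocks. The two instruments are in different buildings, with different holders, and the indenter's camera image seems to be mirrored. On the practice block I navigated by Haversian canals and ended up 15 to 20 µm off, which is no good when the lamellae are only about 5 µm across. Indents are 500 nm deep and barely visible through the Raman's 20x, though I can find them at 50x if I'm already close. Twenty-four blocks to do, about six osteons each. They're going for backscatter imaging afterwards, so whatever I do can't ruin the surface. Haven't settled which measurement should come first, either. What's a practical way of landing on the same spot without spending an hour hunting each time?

I'd indent first and transfer coordinates using fiducials.

1. Make three large, widely spaced indents in the resin in an unequal L, which makes mirroring obvious, plus a fourth as a check.
2. Add two markers, about 2 µm deep, roughly 50 µm from each osteon's test indents. Save all coordinates and photographs.
3. On the Raman, locate the L and fit an affine transform, which handles mirroring, rotation and scale. Check it against the fourth.
4. Drive to each osteon and correct on its markers at 50x.
5. Measure about 5 µm from each indent along the same lamella, avoiding deformed bone, at low power.

Try the practice block first. For exactly coincident spots, do markers, Raman, then test indents. Carbon coat for backscatter last.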